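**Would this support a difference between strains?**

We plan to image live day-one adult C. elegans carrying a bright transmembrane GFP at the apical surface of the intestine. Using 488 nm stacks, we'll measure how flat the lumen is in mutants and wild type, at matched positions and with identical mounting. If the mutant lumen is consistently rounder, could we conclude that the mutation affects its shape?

**Best answer**

You're using living specimens to view an anchored label, which can be needless caution, because such labels often outlast treatments that kill. In adult worms, a short exposure to 95°C water generally leaves membrane-anchored GFP in place and nearly eliminates gut autofluorescence. Those who assume that heat destroys GFP miss a cleaner picture.

However, the property being measured has to survive along with the label. Yours is lumen shape, and heat turns the normally ribbon-like lumen into a round tube. Live imaging is the right method for this question.

Go ahead with both strains in 3 mM levamisole, keep the acquisition settings the same, and compare the ratio of lumen width to height across animals. A consistent difference would support an effect of the mutation on lumen shape, given otherwise matched strains.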